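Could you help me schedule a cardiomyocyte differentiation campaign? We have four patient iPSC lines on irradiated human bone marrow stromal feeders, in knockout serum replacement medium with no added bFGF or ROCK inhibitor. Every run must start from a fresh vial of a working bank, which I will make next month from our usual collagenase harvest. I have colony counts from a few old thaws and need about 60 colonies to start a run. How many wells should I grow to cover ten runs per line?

Most people would size the bank from the old counts and freeze clumps again, since isolated pluripotent cells survive poorly. On your feeders, however, Accutase single cells can give more colonies per vial, even without ROCK inhibitor. A well supplies far more cells than clumps, which probably outweighs their low survival. Settle the harvest before setting the schedule.

1. Use cultures kept on these feeders without added bFGF for several passages.
2. Rinse with PBS and add 1 ml of Accutase per well of a six-well plate. Incubate at 37°C until colonies disperse readily. Nine minutes is an unoptimized starting point.
3. Pipette gently to single cells and add about 4 ml of medium.
4. Strain out aggregates, count, and spin at about 200 × g for five minutes.
5. Freeze one well per vial by your standard DMSO procedure.
6. Thaw onto fresh mesenchymal feeders and leave bFGF out for the whole recovery. It suppresses single-cell recovery here, and withholding it for just two days only partly helps.

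The evidence is too thin to promise a particular gain, so pilot each line against matched collagenase wells. Thaw each preparation into triplicate wells, and count undifferentiated, alkaline phosphatase-positive colonies around day 12. Divide the mean count by the fraction of a harvested well seeded into each recovery well. If each received one twelfth, multiply by twelve.

That gives Y, the colonies per vial. Round 60/Y up to get vials per run, and multiply by ten for the wells to harvest. Add spares for failed thaws and quality control.

Before differentiating, check pluripotency markers and karyotype, because single-cell handling can select abnormal clones and long-term quality after thawing is not established. If you move to mouse feeders or feeder-free culture, do not assume this plan carries over.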